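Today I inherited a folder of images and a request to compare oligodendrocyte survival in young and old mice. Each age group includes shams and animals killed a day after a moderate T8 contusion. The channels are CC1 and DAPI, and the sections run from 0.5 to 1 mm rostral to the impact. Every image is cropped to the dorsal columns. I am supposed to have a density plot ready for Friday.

My first question is whether I can trust CC1 this soon after an impact. I remember that neurons in nearby grey matter can pick up the label by then, which would pad the counts and make survival look better than it is. If these were dorsal horn images, I would want SOX10 and NeuN before naming the cells. But the dorsal columns are white matter, and CC1 still serves there after contusion. The two channels I have will do.

I will mask the filenames, settle on one detection threshold, and count each CC1-positive body that contains a nucleus. Dividing by the measured area gives me density. I will keep the areas in the spreadsheet too, since swelling can lower density without any cell loss.

Next I will average over the same distances for every mouse and plot one point per animal. Testing the interaction between age and injury will tell me whether the change from sham differs with age. I will label the plot as dorsal column oligodendrocyte density.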